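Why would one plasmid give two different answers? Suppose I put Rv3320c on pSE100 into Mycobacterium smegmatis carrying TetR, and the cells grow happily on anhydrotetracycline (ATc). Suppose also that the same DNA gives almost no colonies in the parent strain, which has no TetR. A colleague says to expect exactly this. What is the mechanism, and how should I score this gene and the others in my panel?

Your colleague is right about the behavior. Rv3320c scores negative on induction, while transformation of M. smegmatis without TetR drops by a factor of at least a thousand. The mechanism remains unsettled.

One candidate is that TetR keeps repressing somewhat in the presence of ATc. Inhibition depends on protein level, and induction can fall short of full expression: another VapC, Rv2546, is less abundant after three hours at 50 ng/mL ATc than it is without TetR. That doesn't prove the explanation for Rv3320c, though. Cells that are establishing a plasmid after electroporation could instead be more vulnerable than cells that already carry it.

You can score the panel without resolving this:

1. Introduce every plasmid into the parent strain, including those that look harmless on ATc. Use a matching amount of empty vector as the reference.

2. Work out colonies per microgram, then take the ratio of construct to vector. Look for a reduction of about three logs or more. A one-log reduction can occur with constructs that are not inhibitors.

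3. Use the same tubes of DNA to transform the TetR strain, and plate without inducer. Healthy yields show that DNA quality is not behind the empty plates.

4. Spot a tenfold dilution series of these transformants on agar ranging from 0 to 50 ng/mL ATc. Don't count on extra inducer to replace step 1, since even 200 ng/mL with weaker tetR expression appears to miss Rv3320c.

5. Where an important gene shows nothing in both tests, confirm its promoter and insert by sequencing from transformants, and check its tagged protein against a known inhibitor by Western blot.

Call such double negatives negative at the expression achieved, and call anything positive in either test inhibitory. With the readings you suppose, report Rv3320c as "inhibitory by transformation without TetR, negative by ATc induction".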